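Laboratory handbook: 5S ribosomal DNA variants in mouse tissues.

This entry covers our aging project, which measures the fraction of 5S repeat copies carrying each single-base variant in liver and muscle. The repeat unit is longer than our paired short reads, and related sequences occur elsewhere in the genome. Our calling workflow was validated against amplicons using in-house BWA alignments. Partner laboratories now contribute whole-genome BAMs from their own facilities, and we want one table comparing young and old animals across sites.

1. Compare each header with our validated aligner, version, options, and reference. A claim of BWA equivalence is insufficient, because small differences can move reads between the array and its relatives.

2. Unless everything matches, obtain raw reads or name-group the entire BAM and export paired FASTQ. Remap everything to the whole genome with our pipeline. This step matters most, because realigning extracted reads cannot restore those assigned elsewhere or expel those wrongly included. Site differences could otherwise pass for biology.

3. Waive remapping only when a subset run both ways yields matching calls. The effect's size in mice is not established, so it must be checked.

4. Extract with tight boundaries, retaining multimappers. Flanking lookalikes add false variants, while genuine repeat reads often map ambiguously.

5. Realign to one unit and call. Flag positions where reference copies differ, since these may be artifacts.

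6. Score a subset from each site against amplicons with F1 = 2TP/(2TP + FP + FN), counting true, false, and missed calls. Our earlier accuracy cannot simply be assumed.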